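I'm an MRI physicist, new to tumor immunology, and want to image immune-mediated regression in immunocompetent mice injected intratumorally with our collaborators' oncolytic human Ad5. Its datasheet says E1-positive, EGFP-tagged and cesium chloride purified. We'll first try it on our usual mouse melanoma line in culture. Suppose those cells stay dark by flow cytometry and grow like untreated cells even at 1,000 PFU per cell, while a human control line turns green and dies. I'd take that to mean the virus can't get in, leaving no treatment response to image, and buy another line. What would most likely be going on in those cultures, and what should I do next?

Does a dark culture prove that the virus stayed outside? No. Poor entry is plausible, since some mouse melanomas carry little CAR, the main Ad5 receptor. But at 1,000 PFU per cell I would expect some uptake anyway. Could the stock be dead, or carry toxic cesium? The green human cells rule out the first. The healthy mouse cells argue against the second.

What does the EGFP actually report? That depends on its promoter, which the datasheet description omits. In an E1-positive virus, the tag may be tied to late gene expression. It then reports progress through the replication cycle. Mouse cells often admit human Ad5 and express early genes, yet make little late protein or progeny. They could be infected, dark and still growing. A newly bought mouse line could behave the same way.

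Would that leave nothing to image? Not necessarily. The capsid and viral DNA also stimulate innate immunity. In a tumor, macrophages and dendritic cells can respond to them and recruit T cells without any viral replication. Your dish contains none of those cells, so it cannot test the response you want.

I think an abortive infection is the likelier reading, perhaps with inefficient entry too. My confidence is moderate, and it would drop if EGFP has its own constitutive promoter. I am much surer that this culture cannot exclude regression in a mouse.

So I would hold off on buying. Ask your collaborators what drives the EGFP. Then run a small intratumoral pilot with your existing line, comparing virus with vehicle, and let tumor volume and T cell infiltration decide.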